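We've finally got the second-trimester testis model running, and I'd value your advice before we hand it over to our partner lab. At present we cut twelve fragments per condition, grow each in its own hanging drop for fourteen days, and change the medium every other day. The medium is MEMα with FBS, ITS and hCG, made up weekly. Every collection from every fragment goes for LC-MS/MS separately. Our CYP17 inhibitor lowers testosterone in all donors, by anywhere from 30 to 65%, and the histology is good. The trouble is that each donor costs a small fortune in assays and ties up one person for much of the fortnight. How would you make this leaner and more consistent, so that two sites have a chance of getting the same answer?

Pool the medium first, since that saves the most without changing the biology. Twelve fragments and seven collections give 84 samples per condition. Three pools of four fragments, assayed at baseline and over early and late windows, give nine. Freeze the individual leftovers as a backup.

Before changing the culture, resample your existing data to see whether six or eight fragments, and stopping at day six or eight, give the same answer. If so, adopt that, keeping fourteen days for histological questions that need it. Donors are your replicates, so spend the savings there.

For consistency, cut fragments to about 1 mm³, randomise them across conditions and normalise to a 48 hour untreated baseline. Reserve one FBS lot and one hCG lot for both sites, and add hCG from single use aliquots at each feed. Inserts holding several fragments would cut handling further, but need a side by side comparison first.

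You could also move hCG to a separate stimulation control. It can mask suppression by ketoconazole, and possibly by your inhibitor, and second-trimester tissue can make enough testosterone without it to show inhibition in fourteen day pools. This varies between labs, so first compare vehicle and inhibitor with and without hCG over your chosen windows, and drop it only if output stays measurable and inhibition is at least as consistent.

Some of that 30 to 65% spread will be real donor variation, so record gestational age and time to culture, and include a maximally inhibiting reference dose. For the handover, split tissue from about three donors between sites, matching the delay before culture, and use one LC-MS/MS facility. Agree beforehand on minimum control output and acceptable reference inhibition.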